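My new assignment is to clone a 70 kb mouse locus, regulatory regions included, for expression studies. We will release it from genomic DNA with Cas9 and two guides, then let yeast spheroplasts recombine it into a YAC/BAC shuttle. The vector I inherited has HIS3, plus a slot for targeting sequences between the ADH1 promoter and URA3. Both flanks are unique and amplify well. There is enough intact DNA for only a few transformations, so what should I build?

I should put arms of about 1 kb on either side of the whole promoter–URA3 cassette, and open the vector between promoter and gene.

Cas9 frees the locus but leaves it rare among the other DNA. The existing slot holds only about 130 bp, and hooks that small may recover nothing. Lengthening them by abandoning URA3 would mostly give me reclosed vector. Outside the cassette, however, that size limit disappears. End joining still rebuilds an active URA3, which is lethal on 5-fluoroorotic acid (5-FOA), while capture swaps the cassette for the locus. The arms can recombine despite being set back from the cut.

I will amplify them just inside the Cas9 cuts and preserve their chromosomal order and orientation. The old cassette comes out of the backbone, and in goes left arm, promoter, short linker with a unique PmeI site, URA3, right arm. After cutting and co-transforming, I will select without histidine on 1 mg/ml 5-FOA.

Support for this layout is slim and comes from bacterial clusters, so I will test candidates by PCR at both ends and internally, then by digestion.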